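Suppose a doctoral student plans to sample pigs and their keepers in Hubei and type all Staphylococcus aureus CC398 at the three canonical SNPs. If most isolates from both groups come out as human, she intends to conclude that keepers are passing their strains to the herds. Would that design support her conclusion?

A hasty reading would report human-to-pig transmission without evidence for it. The reason follows from how the calls are produced.

SNPs are inherited, so they record ancestry. These three distinguish the classic livestock branch from the rest of CC398. It follows that "human" means only "outside that branch".

In China, the rest includes both a hospital MRSA clade and a separate, mostly animal clade. Keepers infecting pigs could therefore yield human calls in both groups, but so could pigs passing the regional clade to keepers. An observation expected under both accounts cannot choose between them.

She needs data that split the lumped clades. She should sequence the isolates and build a recombination-masked tree with classic livestock references and regional animal and human genomes, including methicillin-susceptible ones. Onto it she should map host, tet(L) and the immune evasion genes scn, chp and sak.

Pig isolates nested among human genomes with a complete cluster fit spillover better. Placement in the regional clade, supported by an incomplete cluster plus tet(L), indicates livestock association without settling direction. She should add the tree and report such isolates as livestock-associated.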